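# Toxoplasma cysts fixed and stored in methanol give weaker PAS fluorescence but keep their trend over infection

Toxoplasma tissue cysts fixed and stored in methanol at −20 °C give weaker periodic acid–Schiff (PAS) fluorescence from their amylopectin than cysts fixed in paraformaldehyde and kept in cold buffer. Both methods show the overall rise and fall in signal during infection. When slides are collected over weeks for quantitative staining of a storage polysaccharide, alcohol can seem the safest way to preserve them, but it cannot be assumed to give the strongest signal.

This matters when brightness stands in for amount. At fixed intensity thresholds, dimmer staining moves pixels into lower bins, so cysts seem to hold less amylopectin. Switching methods partway through a time course could therefore look like a biological change. The usual reason for choosing alcohol is to stop soluble glycogen from leaching into water, and that reasoning transfers poorly to amylopectin granules, which are insoluble like starch.

The cause of the weaker signal is unknown. The two methods differ in fixative, storage medium and temperature, and differences between cyst preparations, staining batches or slide ages have not been ruled out.

A workable method is to fix slide-mounted cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then store them in PBS at 4 °C until staining. With 0.5% periodic acid for 5 minutes, followed by Schiff reagent diluted 1:10 in tap water for 10 minutes in darkness, this distinguishes dim cysts from bright ones.

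If you need to know whether methanol costs you signal, split one amylopectin-rich preparation across replicate slides and preserve half by each method. Store them equally long, stain them together and image them at one unsaturated exposure. See whether the difference in mean cyst intensity exceeds the variation between replicate slides.

The weaker signal is known from purified mouse brain cysts of one type II parasite line, three to eight weeks after infection. Whether it extends to other strains, hosts, older infections or soluble glycogen isn't established. Neither long storage in PBS nor methanol storage after paraformaldehyde is established as harmless.

Methanol slides remain usable for following the overall trend, provided the whole series was treated alike. For a new series, start with paraformaldehyde and cold PBS, keep to that method throughout, and do not pool intensities across fixation methods.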